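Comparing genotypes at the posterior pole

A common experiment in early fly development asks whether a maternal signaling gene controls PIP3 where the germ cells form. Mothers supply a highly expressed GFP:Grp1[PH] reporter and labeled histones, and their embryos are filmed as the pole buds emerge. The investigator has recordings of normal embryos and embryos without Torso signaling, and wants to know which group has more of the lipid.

A bright pole is poor evidence of abundant PIP3. At high expression, this reporter can keep or broaden its polar pattern when Torso signaling is gone, so scoring whole poles may conceal or invert a loss. Binding to other lipids is one possible, unproven explanation.

Instead, outline every bud and nucleus in three dimensions. Take a shell covering the rim as membrane, retaining pixels above 105% of the perinuclear cytoplasmic mean. Divide its mean raw intensity by that of the bud's interior, excluding the nucleus, and average these ratios within each embryo.

Repeat this at 30-second intervals over the 300 seconds leading to cycle 10 metaphase. Show the entire curve, but commit beforehand to a Mann–Whitney comparison of embryos at metaphase. Normal buds already destroy much of their Torso, and the genotypes may look alike a few minutes earlier.

These recommendations rest on one reporter and few embryos. Confirm your result with weaker expression and other thresholds, and check that a general membrane marker does not change in parallel.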